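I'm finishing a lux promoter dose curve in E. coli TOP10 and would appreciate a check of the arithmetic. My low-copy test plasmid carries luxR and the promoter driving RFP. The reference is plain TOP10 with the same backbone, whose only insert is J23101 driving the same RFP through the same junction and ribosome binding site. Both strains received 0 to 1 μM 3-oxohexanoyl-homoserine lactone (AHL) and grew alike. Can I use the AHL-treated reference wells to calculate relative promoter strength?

Yes, you can. Dosing a J23101 reference becomes a problem when those cells also contain LuxR, because the two together can repress the promoter and inflate the ratio. Your reference has no luxR, so adding AHL does not create that combination.

Proceed with the ordinary calculation. Subtract the backgrounds from fluorescence F and optical density OD, average (dF/dt)/OD during exponential growth, and divide each test value by the corresponding reference value. In your methods, say that the reference received AHL and lacked LuxR.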